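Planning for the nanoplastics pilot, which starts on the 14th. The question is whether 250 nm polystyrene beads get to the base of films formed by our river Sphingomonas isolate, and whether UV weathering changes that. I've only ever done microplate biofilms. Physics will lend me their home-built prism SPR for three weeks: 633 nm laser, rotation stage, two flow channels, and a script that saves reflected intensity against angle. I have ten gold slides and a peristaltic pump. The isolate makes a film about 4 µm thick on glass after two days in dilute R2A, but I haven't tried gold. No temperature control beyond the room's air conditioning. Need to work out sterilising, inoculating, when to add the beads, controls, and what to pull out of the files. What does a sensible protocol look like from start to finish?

Grow films outside the instrument, then follow both the dip's minimum reflectivity and its angle during dosing. The resonance senses the bottom few hundred nanometres, where arriving beads should scatter light and make the dip shallower. Use that as your early readout, since film loosening can lower the angle for hours even as beads arrive. Test growth on two gold slides now, leaving six for comparisons and two for controls.

- Disinfect slides and the cell with 70% ethanol if compatible, autoclave the tubing, and rinse with sterile medium.
- Inoculate at OD600 about 0.1, allow two hours for attachment, then grow for two days in dilute R2A. If attachment is poor, try a cysteamine coating.
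- Mount wet and flow degassed, room temperature medium at about 50 µL/min until both signals are stable. Insulate the cell.
- Wash pristine and weathered beads into that medium and check for aggregation. Dose one type per channel at about 100 µg/mL for 24 hours, then rinse for one, swapping channels between slides.
- Use the control slides for undosed film and for both beads on bare gold, to establish drift and detectability. Polystyrene may change the dip only weakly, and weathering may alter its response.
- Scan every minute or two, including the critical angle. Without rescaling individual scans, extract the minimum's reflectivity and angle by a local parabola fit, the dip width, and the critical angle to flag bulk changes.
- Subtract the undosed control and compare the onset and size of any reflectivity rise that survives rinsing, with slides as replicates. A later angle rise above baseline supports arrival.

Bare patches and film restructuring can mimic penetration, so image every film afterwards. Fluorescent beads allow confocal confirmation, provided the dye survives your UV treatment.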